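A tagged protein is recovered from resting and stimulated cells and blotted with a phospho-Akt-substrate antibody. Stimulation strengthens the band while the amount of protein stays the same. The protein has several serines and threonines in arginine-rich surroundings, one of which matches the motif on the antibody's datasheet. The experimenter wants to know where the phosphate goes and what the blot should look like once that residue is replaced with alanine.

Begin by counting every stimulus-responsive site with nearby upstream basic residues as a possible source of the band, including those without an arginine at −5. Find them by mass spectrometry of resting and stimulated protein, noting any uncovered regions.

The reason follows from how a band forms. All sites on a protein travel together through the gel, so, approximately:

Induced signal per unit protein = w₁Δp₁ + w₂Δp₂ + … + wₙΔpₙ

Here Δp is the rise in a site's occupancy, and w is how well the antibody detects it. Expecting one mutation to erase the band assumes that every other term is zero. However, an antibody nominally requiring arginines at −5 and −3 can also bind PKA-type sites, with arginines at −3 and −2. One substitution deletes one term. If several basic sites respond, predict that the band will survive, perhaps weakened. Motif fit supplies neither w nor Δp, so it cannot say how much will remain.

The remainder must therefore be measured. Blot wild type, each single mutant and combined mutants, with and without stimulus. Let S be phospho-signal divided by total recovered protein. Then:

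Retained fraction = (stimulated S − basal S) for the mutant ÷ (stimulated S − basal S) for wild type

Combine substitutions until induction reaches background, and check that this mutant still functions, since a damaged protein could also lose signal. Deleting a term that was already zero changes nothing, so the result implicates only the set. Restore sites individually to learn which are detected.

A persisting sum likewise cannot show that the deleted site was unphosphorylated. Confirm each site on endogenous protein with a site-specific antibody validated against its mutant.

Finally, no term names a kinase. Identify it with agonists, inhibitors or knockouts, using known substrates as controls.

The supporting mutant evidence is narrow and qualitative, so let your own panel decide. If only one recognizable site is phosphorylated, one substitution can suffice.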